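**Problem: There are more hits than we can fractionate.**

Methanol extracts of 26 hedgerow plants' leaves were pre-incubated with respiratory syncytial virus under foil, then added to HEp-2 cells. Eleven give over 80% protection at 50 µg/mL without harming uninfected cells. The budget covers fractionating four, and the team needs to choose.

Taking the four highest scores is customary, but may just select for pheophorbide A. This widespread chlorophyll derivative can account for a whole hit at about 0.1% by mass, even under foil.

**Fix:** Measure it by HPLC at 650 nm against a standard. Titrate pure pigment in your assay, and read off the protection expected at each extract's dose × pigment fraction. Dilute if that approaches 100%. Advance the hits that exceed expectation most, allowing for error in both values. Findings differ between labs, so let your titration confirm whether this matters.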